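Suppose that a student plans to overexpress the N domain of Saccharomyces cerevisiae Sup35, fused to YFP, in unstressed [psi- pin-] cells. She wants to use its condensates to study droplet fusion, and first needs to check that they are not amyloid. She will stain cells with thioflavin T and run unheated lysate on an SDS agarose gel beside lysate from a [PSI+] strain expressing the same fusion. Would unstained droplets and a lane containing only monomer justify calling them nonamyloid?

Start from what puts signal above the monomer band. An assembly must hold together in SDS, and it must move into the agarose. A lane can therefore lack a smear when the assemblies have dissolved or when they have stayed outside the gel.

The second outcome occurs with the YFP-tagged N domain of Ogataea methanolica Sup35 expressed in S. cerevisiae, whose polymers enter only after boiling. An uncharacterized domain could conceivably do the same, so it needs a boiled lane as well as an unheated one before being called negative.

This student's domain, however, comes from S. cerevisiae. Its amyloid polymers are known to enter the gel unheated and to dissolve on boiling. If present in detectable amounts, they would appear in the lane she already plans to run, and her [PSI+] control checks that the blot can show them. The condensates in unstressed [psi- pin-] cells dissolve in unheated SDS and do not bind thioflavin T.

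It follows that monomer alone has its ordinary meaning here. She should run the gel as planned and score that outcome as nonamyloid.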